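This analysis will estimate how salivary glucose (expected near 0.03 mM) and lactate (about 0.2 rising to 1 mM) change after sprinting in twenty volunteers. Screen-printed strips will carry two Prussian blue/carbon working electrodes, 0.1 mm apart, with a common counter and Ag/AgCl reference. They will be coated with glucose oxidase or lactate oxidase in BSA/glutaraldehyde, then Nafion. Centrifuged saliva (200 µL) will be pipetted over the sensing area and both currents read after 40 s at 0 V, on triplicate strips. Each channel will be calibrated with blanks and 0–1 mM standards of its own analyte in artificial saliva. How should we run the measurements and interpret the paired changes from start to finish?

Both of my channels detect hydrogen peroxide, whichever enzyme made it. In 40 seconds peroxide diffuses roughly 0.3 mm, comfortably across the 0.1 mm gap. Prussian blue consumes some locally, but some escapes outward, and Nafion won't stop this small neutral molecule.

How much would matter? Lactate rises by 0.8 mM against only 0.03 mM glucose. With similar channel sensitivities, just 1% crossover would add roughly 0.008 mM, an apparent glucose rise of about 25%. That much is plausible here. Single-analyte calibration would miss it, and pairing would preserve it because it tracks sprinting. The shared counter and reference worry me little at these small currents.

I would therefore expect a usable lactate change but a spurious or inflated glucose rise. Before recruiting, I'd read both channels with 0, 0.2 and 1 mM lactate, at zero and 0.03 mM glucose. I'd then measure glucose on separate strips, or use wider spacing or a catalase barrier validated with those mixtures. I'd collect timed pre- and post-sprint saliva, chill and centrifuge it promptly, calibrate with mixed standards concentrated around 0–0.1 mM glucose, and dilute any lactate above range. Finally, I'd calculate each volunteer's change, accepting a glucose effect only if it persists on isolated electrodes or in an independent assay.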